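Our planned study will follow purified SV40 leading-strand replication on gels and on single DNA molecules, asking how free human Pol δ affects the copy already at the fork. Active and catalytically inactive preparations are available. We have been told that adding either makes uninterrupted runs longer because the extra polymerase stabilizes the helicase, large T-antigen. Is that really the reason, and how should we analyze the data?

Helicase stabilization is possible but has not been demonstrated. Runs do measure longer with either competitor, though fitting errors or unresolved pauses could contribute.

1. Establish the baseline. Pre-assemble replisomes, wash with 15 chamber volumes, and record synthesis without free polymerase. This comparison matters most. Pol δ–PCNA alone stays on DNA for seconds, but with T-antigen it stays for minutes, including pauses, so the isolated lifetime cannot predict exchange.

2. Challenge identically washed complexes with 30 nM dead or 30 nM active Pol δ as synthesis begins. The active condition shows what extra polymerase does when it can also synthesize.

3. Score uninterrupted runs separately from total length across pauses, which changes less. Report the gain as approximate, since unchallenged runs lie near a resolution of roughly 0.2 kb.

4. Measure unwinding by T-antigen alone, with and without dead Pol δ. Expect somewhat longer unwinding with it, and report this beside the replication data.

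5. Add dead enzyme before assembly in one bulk reaction. It should inhibit synthesis. If it does not, verify the mutant before proceeding.

6. Run gel time courses on pre-assembled forks with no competitor, active competitor and titrated dead competitor. A late sample alone misleads, because dead enzyme prevents the further extension that free active enzyme would supply.

7. Read the curves. Normal growth to a dose-independent plateau points to replacement after dissociation, which is how dead Pol δ takes over at these forks. Immediate, dose-dependent shortening calls for a displacement test on washed complexes. Compare any lengthening with the helicase-only control.

8. Claim displacement only if dead enzyme ends synthesis before the resident would have stopped unaided. If runs lengthen instead, report longer measured runs without displacement, and present stabilization as a candidate explanation.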